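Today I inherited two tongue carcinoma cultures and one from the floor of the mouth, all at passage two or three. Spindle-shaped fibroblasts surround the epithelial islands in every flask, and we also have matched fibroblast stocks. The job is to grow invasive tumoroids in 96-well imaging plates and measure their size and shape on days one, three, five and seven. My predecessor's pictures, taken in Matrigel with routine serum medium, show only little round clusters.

The key step is to use pure Matrigel at 4 mg/mL and leave invasion to the medium. Collagen I is tempting, but it activates fibroblasts, whose pulling can destroy the gel in about five days. That would cost me two time points, and I have no established safe dose to fall back on.

First I will grow our fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. I will harvest their medium, centrifuge it, filter it at 0.22 µm and store a pooled batch at −80°C.

For feeding, I will blend this 1:1 with complete Endothelial Cell Growth Medium 2, which brings EGF, FGF2, IGF1 and VEGF. Simply dropping to 2.5% serum in DMEM would not sustain the fibroblasts. Endothelial medium alone supports invasion in gel, but loses them during expansion on plastic.

Each well gets 30 µL of Matrigel and two hours to set. I then add 10 µL more and, while it is still liquid, inject 5,000 cells in 5 µL into the middle. Scattering them would give small, sluggish structures. If embedding proves unnecessary, surface spotting gives quicker growth and more complex shapes. I will change the medium every two to three days, although that interval is untested.

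At each imaging session I will record area and complexity, which is perimeter²/(4π × area). A circle scores one, and irregular outlines score higher. At the end I will stain for E-cadherin and vimentin to verify that both cell types survived. Double-positive cells suggest partial epithelial–mesenchymal transition, so I will not count them as fibroblasts.

The recipe rests on sparse, largely qualitative evidence. All three isolates therefore need full-length untreated wells, inspected for retraction, especially from day five, and for fibroblasts spreading on the plate bottom. Longer runs or irradiation would need their own validation.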